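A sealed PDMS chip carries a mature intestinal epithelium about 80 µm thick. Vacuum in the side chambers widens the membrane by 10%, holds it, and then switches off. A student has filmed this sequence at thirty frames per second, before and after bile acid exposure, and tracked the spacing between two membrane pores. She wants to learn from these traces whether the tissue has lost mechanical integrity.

Model chip and tissue as parallel springs k and dampers η. Steady strain equals load/(k_chip + k_tissue), which barely registers soft cells.

After release, η_total·dε/dt = −k_total·(ε − ε_rest), giving ε = ε_rest + A·exp(−t/τ), with retardation time

τ = (η_chip + η_tissue)/(k_chip + k_tissue).

Tissue damping can therefore lengthen τ, sometimes by half, without appreciable stiffening. Fit each recovery after any jump, then trypsinize and remeasure with unchanged pneumatics. A fall toward that cell-free value suggests damage.

The mechanism is inferred and findings vary between laboratories, so check against junction imaging.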